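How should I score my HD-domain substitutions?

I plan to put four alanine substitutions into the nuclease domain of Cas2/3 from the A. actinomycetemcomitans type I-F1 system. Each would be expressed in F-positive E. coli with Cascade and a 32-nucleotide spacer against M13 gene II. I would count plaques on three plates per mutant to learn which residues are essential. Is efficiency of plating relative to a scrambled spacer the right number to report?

Normalizing to a scrambled spacer is the customary approach, but it takes away binding and degradation at once, so it cannot tell you which one protected the cells. This Cascade suppresses M13 plaques with no Cas2/3 present. You could destroy an essential residue, see few plaques and wrongly call it dispensable.

Clone your gene II protospacer and its PAM into pUC19 instead. Express the system in BL21-AI with 0.1 mM IPTG and 0.2% arabinose, and transform with the target plasmid or non-target pUC19. Calculate I = non-target colonies per microgram / target colonies per microgram.

Most importantly, run six strains: your four mutants, Cascade plus wild-type Cas2/3, and Cascade plus empty vector. Do each in triplicate with the same crRNA and induction. You need that last strain because Cascade also hinders transformation appreciably, although it takes Cas2/3 to do so efficiently.

Make sure the two controls differ by clearly more than your replicates do. Then report where each mutant falls between them, and treat a residue as essential for interference when its substitution brings I down to the empty-vector level.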